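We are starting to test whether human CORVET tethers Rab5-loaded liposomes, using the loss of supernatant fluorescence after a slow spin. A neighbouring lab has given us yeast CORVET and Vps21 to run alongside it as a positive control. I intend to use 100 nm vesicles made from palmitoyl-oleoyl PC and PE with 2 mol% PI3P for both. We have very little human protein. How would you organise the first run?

Change the liposomes first, because your positive control will probably fail on them. Yeast CORVET requires about 10 mol% PI3P, and even that is insufficient in PC/PE alone. Prepare a full dilinoleoyl vacuole mimic, retaining PE, PS, PA, soy PI, ergosterol, diacylglycerol and dye, and cut PC to 37.6 mol% to accommodate 10 mol% PI3P. Confirm Vps21-dependent tethering before spending any human protein. Whether human CORVET shares this requirement is unknown, so compare low and high PI3P in that background, setting PC to 47.6 minus the PI3P percentage and including Rab-free controls.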